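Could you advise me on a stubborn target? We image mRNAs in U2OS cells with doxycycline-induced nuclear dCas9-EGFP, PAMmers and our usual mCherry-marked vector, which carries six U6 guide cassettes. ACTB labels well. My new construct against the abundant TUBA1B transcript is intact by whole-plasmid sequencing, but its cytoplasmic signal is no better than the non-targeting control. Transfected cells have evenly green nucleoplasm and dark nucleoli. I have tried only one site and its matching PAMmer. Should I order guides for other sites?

Yes, changing the site is the sensible next move.

I would hesitate if you had one guide cassette, CMV-driven dCas9 and glowing nucleoli. That combination suggests too little guide for the protein, and it calls for three to six cassettes and less dCas9 before any redesign. Your plasmid already has six intact cassettes, and the dark nucleoli suggest that the protein is loaded. ACTB also shows that your delivery and imaging work. I would therefore troubleshoot the spacer and PAMmer in the normal way.

1. Check the present design against the isoform your cells express. Make sure that both the spacer and PAMmer are complementary to the RNA and correctly positioned relative to each other.

2. Pick two or three new sites, since folding or bound proteins may hide the first. The 3′ UTR is a reasonable place to look. Avoid stretches shared with other tubulin transcripts, and order a PAMmer for each site.

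3. Clone each spacer into your usual vector. Grow the plasmids in a recombination-deficient strain and verify that no repeats have dropped out.

4. Add your established doxycycline dose 12 hours before transfection. Deliver each plasmid with its PAMmer, and run ACTB and a six-cassette non-targeting control alongside.

5. Take images roughly 24 hours later. For about 100 red cells per condition, subtract background from the mean cytoplasmic and nuclear intensities, then divide the first by the second. Keep the site that most clearly exceeds the non-targeting control.

6. Confirm that its signal overlaps with TUBA1B single-molecule FISH and weakens with a PAM-proximal mismatch. A distal mismatch may be tolerated, so it makes a poor control.

7. Make sure that TUBA1B RNA and protein levels are unaffected.

Nothing you describe calls for altering your cassette number or induction, so hold both steady while you compare sites.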